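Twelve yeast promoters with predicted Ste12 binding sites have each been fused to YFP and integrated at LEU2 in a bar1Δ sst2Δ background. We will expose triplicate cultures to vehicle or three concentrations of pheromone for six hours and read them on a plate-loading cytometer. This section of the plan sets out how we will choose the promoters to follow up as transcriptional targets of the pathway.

We will compare every candidate with two constitutive YFP strains matched for locus, background and treatment. Pheromone can increase reporter per cell about three- to fourfold from any promoter in sensitized yeast, so raw ratios could make all twelve look induced. Dose dependence, Ste12 dependence and FAR1 deletion cannot exclude this effect.

Keeping shmoos in the gate, we will subtract treatment-matched autofluorescence, divide by linear side scatter, and calculate pheromone-to-vehicle ratios. Provided that the controls normalize to approximately one, candidates clearly above or below one will advance to mRNA testing. Raw ratios will also be reported.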